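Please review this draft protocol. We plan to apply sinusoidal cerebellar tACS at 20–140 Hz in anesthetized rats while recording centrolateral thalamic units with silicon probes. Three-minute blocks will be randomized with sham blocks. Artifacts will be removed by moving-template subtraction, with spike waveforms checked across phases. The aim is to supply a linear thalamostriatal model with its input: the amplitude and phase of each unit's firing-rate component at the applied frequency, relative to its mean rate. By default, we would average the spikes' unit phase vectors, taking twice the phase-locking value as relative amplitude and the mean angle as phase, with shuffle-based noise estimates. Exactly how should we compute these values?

We write the rate as r(t) = r₀[1 + m cos(θ(t) − φ)] plus harmonics. Over whole cycles, the expected spike phase vector is (m/2)exp(iφ), because the harmonics integrate to zero. Twice the phase-locking value is therefore exactly the relative amplitude our linear model needs, even for nonsinusoidal firing, where it can legitimately exceed one. Each block contains at least 3,600 cycles, so a partial cycle is negligible.

Now we size the noise. A unit firing at, say, 5 Hz gives 900 spikes, and an unmodulated Poisson train would show a root-mean-square amplitude of 2/√900, or about 0.07. This inflates weak amplitudes, but the complex estimate itself is unbiased, so we can average repeats in that form. Anesthetized thalamus often bursts, and three-spike bursts could raise the noise by up to √3. Our shuffles must preserve that structure, without simply shifting the whole train, which only rotates the vector.

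Could artifact removal create modulation? A spike lasting 1 ms at 5 Hz contributes only around half a percent of its amplitude to a many-cycle template, or a few percent with tight locking, so self-subtraction is small. Phase-dependent detection would matter more, but residual artifact large enough to hide spikes should show in the planned waveform checks.

Timing is less forgiving. At 140 Hz, 1 ms is 50 degrees, and a clock mismatch of 20 parts per million accumulates half a cycle per block. Taking phase from the recorded stimulus removes this.

We should keep the default. For each unit and frequency, we compute c = (2/N)Σexp(iθₖ) over its N spikes, and report |c| as relative amplitude and arg(c) as phase lag, alongside the mean rate. We take θ from the stimulus recorded on the acquisition clock, with zero at peak current, and estimate noise by independently rotating the phases of segments a few seconds long. The remaining risk is mainly imprecision in sparse or weakly modulated units, which those noise estimates will show.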